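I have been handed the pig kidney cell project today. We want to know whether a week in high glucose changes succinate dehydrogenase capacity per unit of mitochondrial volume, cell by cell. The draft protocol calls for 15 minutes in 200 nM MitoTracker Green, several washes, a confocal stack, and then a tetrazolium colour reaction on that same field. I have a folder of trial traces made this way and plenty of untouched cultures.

First I must switch to matrix-targeted GFP. That dye loading can suppress the enzyme despite washing and an artificial electron carrier, so my inherited rates are probably low. With no correction factor available, I'll remeasure unlabelled sisters.

I'll transduce for 24 hours, image, assay, and divide each cell's blank-corrected rate by its mitochondrial volume fraction. Both glucose conditions get GFP, since it gives larger volume densities than MitoTracker Red. The evidence is thin and comes from airway muscle, so I'll check that labelled, imaged cells match unlabelled ones in activity, using 20–30 each.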